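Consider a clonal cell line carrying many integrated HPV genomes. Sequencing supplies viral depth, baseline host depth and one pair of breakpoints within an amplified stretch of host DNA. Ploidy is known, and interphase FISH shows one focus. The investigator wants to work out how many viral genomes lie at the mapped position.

An alternating virus-host array repeats its junctions with every unit, whereas a virus-only array has two host junctions at any length. Shallow sequencing therefore favors detection of the first, although both contribute viral reads.

Let A and T be their respective copy numbers. Without episomes, depth measures their sum:

N = ploidy × viral depth / baseline host depth = A + T.

Assigning N to the mapped array assumes that T is zero. One focus cannot prove this, since nearby arrays merge and faint ones are missed. Matching flank amplification is too approximate to prove it either.

A second measurement must distinguish the terms. Cutting once per viral genome releases unit-length fragments from T and predictable junction fragments from A. If junction bands supply a fraction f of the signal on a virus-probed Southern blot, then A ≈ fN and T ≈ (1 − f)N. Episomes also yield unit-length fragments, so check for them with a noncutting enzyme.

Finally, test A by fiber-FISH with viral and flanking probes, examining every virus-positive fiber. Use the highest repeat counts, because breakage shortens arrays. Fiber proportions cannot replace f, since fibers carry unequal numbers of copies.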